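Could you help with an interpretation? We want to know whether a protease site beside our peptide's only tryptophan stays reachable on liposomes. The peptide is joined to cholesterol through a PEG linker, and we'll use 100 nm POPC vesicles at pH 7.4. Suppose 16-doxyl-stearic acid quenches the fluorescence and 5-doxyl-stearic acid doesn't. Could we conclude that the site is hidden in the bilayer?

That conclusion would take its position from a marker on the end of a flexible chain. Such a marker acts wherever it wanders, so a signal establishes an encounter without telling you where it happened.

Your marker is the 16-doxyl group. Although drawn near the bilayer's centre, it probably bends back, or snorkels, to the interface. With anchored peptides like yours, a water-exposed tryptophan can give exactly the pattern you describe, whereas a buried one usually responds to both probes. You could place the site 1–2 nm too deep and redesign a perfectly accessible substrate.

So take no depth from that result. Titrate acrylamide with and without vesicles, exciting at 290 nm, and compare the Stern–Volmer quenching constants. Burial should cut the constant sharply, while a surface residue may keep roughly 60–100% of its buffer value. Include untagged peptide, since modest drops can occur without binding. Compare emission spectra too: burial usually brings a blue shift and brightening, and a peak near 350 nm favours exposure. Because free peptide also looks exposed, confirm binding with vesicles labelled with di-8-ANEPPS. If the peptide binds and stays accessible, place the tryptophan at or just above the headgroups.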